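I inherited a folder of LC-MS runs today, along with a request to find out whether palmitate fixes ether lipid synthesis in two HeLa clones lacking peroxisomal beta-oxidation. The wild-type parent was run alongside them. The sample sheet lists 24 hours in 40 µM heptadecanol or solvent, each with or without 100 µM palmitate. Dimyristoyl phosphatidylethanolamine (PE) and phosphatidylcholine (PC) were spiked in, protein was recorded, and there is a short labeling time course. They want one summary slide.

One slide tempts me to use one total, but what would go into it? Palmitate should bring the clones' ether PE most of the way back without lifting their ether PC. Meanwhile, the parent's ether PC should drop considerably. A total would mute the fold recovery, and some of the closing gap would just be the parent sinking. I need two panels.

PE(O-39:7) will carry the conclusion, with PC(O-37:4) beside it. First I'll make sure both are plentiful and climb over the time course. For each, I'll take the area ratio to its class standard, multiply by the amount spiked, and divide by mg protein. Subtracting the matching solvent value gives net incorporation in arbitrary units.

Then I'll ask whether each clone's PE value rises with palmitate, and where it lands against the parent in both media. Other labeled ether PEs ought to agree.

If palmitoyl diacyl PC swells as other PCs shrink, I'll suspect displacement before inhibition. That explanation is unproven, and the pattern is known at only one dose and time, so I'll keep my claim narrow.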